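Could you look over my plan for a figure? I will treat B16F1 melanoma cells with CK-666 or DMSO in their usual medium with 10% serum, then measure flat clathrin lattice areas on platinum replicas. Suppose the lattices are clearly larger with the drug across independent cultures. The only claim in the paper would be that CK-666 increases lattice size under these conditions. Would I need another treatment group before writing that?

Your two groups are enough. Serum becomes a concern when a conclusion requires most branched actin to be gone, because mammalian cells in 2–10% serum can retain a great deal of it during CK-666 treatment. Someone who saw unchanged lattices could not then declare Arp2/3 dispensable, since surviving networks might still be doing the work.

You would have a clear difference, and you would claim only that the drug changes lattice size. Leftover branches cannot undo that observation. B16F1 cells do accumulate flat lattices in 10% serum even though inhibition is partial. They also detach in low serum, so starving them would cost you cells for no benefit to this figure.

Give both groups the same medium, DMSO concentration and treatment time. Code the images before outlining lattices, apply one outlining rule throughout, and compare the groups using independent cultures as your replicates. Report the size difference with its confidence interval, and put the dose, duration and serum level in the legend. Keep your complete medium and write the claim as you propose.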